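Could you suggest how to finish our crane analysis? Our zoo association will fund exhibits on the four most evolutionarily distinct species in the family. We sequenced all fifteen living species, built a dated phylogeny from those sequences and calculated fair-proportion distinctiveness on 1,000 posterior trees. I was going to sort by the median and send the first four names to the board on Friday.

Go ahead with that plan. Rankings need extra care when species absent from the tree are given scores borrowed from relatives, which can come out too high or too low. Reports differ on those errors, so they need checking in any clade with such scores. You sequenced all fifteen cranes, however, and every value comes from the species' own branches. Match the tip labels to your table, sort by median and take the top four. Tell the board how often each makes the top four across your trees.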